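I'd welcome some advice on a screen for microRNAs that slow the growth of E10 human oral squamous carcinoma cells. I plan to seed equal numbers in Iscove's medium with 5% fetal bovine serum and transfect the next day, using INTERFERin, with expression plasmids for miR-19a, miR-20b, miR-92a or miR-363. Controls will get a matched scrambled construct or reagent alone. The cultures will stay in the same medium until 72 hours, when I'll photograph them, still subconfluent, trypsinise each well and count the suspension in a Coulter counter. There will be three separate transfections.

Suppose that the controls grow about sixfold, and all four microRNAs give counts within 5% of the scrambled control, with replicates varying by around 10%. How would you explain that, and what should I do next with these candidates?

The obvious reading is that none of these microRNAs slows growth, but that requires delivery to most cells. INTERFERin is formulated for small RNA duplexes, so plasmid delivery will probably be poor. If, for illustration, 10% of cells were transfected and stopped dividing completely, cultures would still grow 5.5-fold instead of sixfold. That 8% deficit lies within your scatter.

The result is therefore uninformative, with poor delivery the leading explanation. Keep all four candidates. Repeat using synthetic mimics with INTERFERin, or plasmids with a DNA transfection reagent and a GFP marker for sorting. Confirm the transfected fraction and repression of a target reporter, and include a growth-inhibiting positive control.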